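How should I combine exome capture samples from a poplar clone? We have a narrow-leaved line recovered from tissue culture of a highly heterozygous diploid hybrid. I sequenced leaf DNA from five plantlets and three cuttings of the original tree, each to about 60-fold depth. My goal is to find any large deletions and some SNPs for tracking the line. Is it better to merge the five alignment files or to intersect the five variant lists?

For deletions, do neither. Compare each plantlet separately with the original tree. Cultured plantlets can carry different deletions or be chimeras of several cell lineages. Intersection loses even the line's commonest deletion if one sampled plantlet lacks it. Merging dilutes it: equal read counts from a deleted and an intact sample give an allele fraction near 1/4, which can still be called heterozygous.

1. Build a baseline of sites heterozygous in all three cuttings. Start with depth above 10 and more than five reads per allele.
2. For each plantlet, plot allele fractions along the chromosomes at well-covered sites. Agreement among neighboring genes is your evidence. Inspect consecutive runs as well as broad windows, since an event may cover only a few genes.
3. Measure background by comparing the cuttings with each other. Differences among plantlets may be real, so they cannot define noise.
4. Restore sites removed by SNP-cluster filters within each run. In a diploid, a one-copy deletion in every cell removes heterozygosity and roughly halves normalized depth.
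5. Allow partial loss. With a proportion f of cells affected, the lost allele has expected fraction (1−f)/(2−f), or 1/3 when half are affected. Keep both shared and sample-specific regions, and label them.
6. Check a couple of sites per region by Sanger sequencing, and confirm copy number by depth or digital PCR.
7. Genotype dozens of plantlets and several organs per plant, with parental controls. A region seen in one of your five could be rare or widespread, and leaves may retain an allele that roots lack.
8. Use the intersection for tracking SNPs. Require absence from related clones, prefer plantlets from different batches, and validate in independent plants.

Your plantlets may turn out to agree, but you need the separate plots to know. Boundaries will be approximate, and finding a deletion does not show that it causes narrow leaves.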